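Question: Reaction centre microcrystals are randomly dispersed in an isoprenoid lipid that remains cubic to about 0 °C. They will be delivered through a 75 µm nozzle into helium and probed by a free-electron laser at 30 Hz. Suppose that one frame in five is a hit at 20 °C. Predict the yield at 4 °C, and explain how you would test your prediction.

Model answer: The sample is measured after leaving its channel, where nothing holds it to a set size. Temperature affects how such a material spreads and separates, and thus how many suspended particles lie along a beam. Assuming a constant 75 µm path here would underestimate the cold yield.

Limited evidence shows this type of lipid emerging wider when cold and forming lumps instead of being cut off by the pulses, probably because it stiffens. Hits could roughly double, to 40%. Poisson statistics then lower the single-crystal share of hits from 89% to 77%, so the fraction indexed should fall. Nevertheless, single-crystal frames rise from about 18% to 31% of all frames. To test this, run briefly at each temperature, average dozens of diameters filmed with the beam on, and compare indexed frames per collected frame.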